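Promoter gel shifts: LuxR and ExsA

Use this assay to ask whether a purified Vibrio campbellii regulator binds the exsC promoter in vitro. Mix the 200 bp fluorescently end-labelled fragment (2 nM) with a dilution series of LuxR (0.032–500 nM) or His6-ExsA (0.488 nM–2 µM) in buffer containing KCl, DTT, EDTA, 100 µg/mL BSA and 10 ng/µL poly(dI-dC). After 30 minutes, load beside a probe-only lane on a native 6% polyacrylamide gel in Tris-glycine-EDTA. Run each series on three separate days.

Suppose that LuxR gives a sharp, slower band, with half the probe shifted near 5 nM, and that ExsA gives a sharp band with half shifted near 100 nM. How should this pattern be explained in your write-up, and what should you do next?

I'll start with where the protein goes once it enters the tube. It can bind the probe, bind competitor, stick to the wall or remain inactive. BSA limits wall losses, but AraC-family proteins such as ExsA can aggregate, so the active concentration may be below the nominal one. The probe also consumes protein: half-shifting 2 nM DNA takes at least 1 nM LuxR dimer, a noticeable share of 5 nM but negligible on ExsA's scale. These effects alter the apparent affinity without creating a discrete complex.

Next I follow the DNA. Could it be bound regardless of sequence? The probe amounts to roughly 0.26 ng/µL, so poly(dI-dC) is in about fortyfold mass excess. Indiscriminate binding or aggregation would tend to produce smears, ladders or material in the wells at high protein concentrations. Sharp bands at these midpoints, against that much competitor, make this explanation unlikely.

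Finally, the complexes must survive the gel. Dissociation would leave label trailing between the bound and free bands and make binding look weaker. The sharp bands argue against much loss during the run, and I can accommodate some by measuring the disappearance of free probe.

I would therefore write that LuxR and ExsA each bind the exsC promoter fragment directly in vitro, with half-maximal binding near 5 nM and 100 nM, respectively. I would call these apparent affinities under the stated conditions and specify whether concentrations refer to monomers or dimers. The shifts alone do not establish activation or repression. Next I would fit the three titrations, allowing for probe depletion with LuxR, confirm specificity with unlabelled promoter versus unrelated DNA, and locate the sites by footprinting and mutation. An exsC reporter in wild-type and regulator-deletion backgrounds would then show what the binding does to transcription.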